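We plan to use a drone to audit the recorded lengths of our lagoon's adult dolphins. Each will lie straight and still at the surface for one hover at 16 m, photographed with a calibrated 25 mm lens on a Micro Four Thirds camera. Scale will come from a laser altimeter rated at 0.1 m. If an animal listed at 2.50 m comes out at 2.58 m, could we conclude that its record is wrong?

Most people would ask about a bent body, but your animals will be lying straight. My concern is that the whole result is multiplied by one short measured distance. The shorter such a distance is, the more any slip in it distorts the answer, and an instrument's rating may understate its slips in the field.

Your multiplier is height. The rating implies about 0.6% uncertainty, which makes a 3% discrepancy look decisive. But effective height error over water is probably 0.3–0.4 m, judging from the scatter in dolphin lengths. Expect a standard deviation near 2%, or 5–6 cm, with errors in either direction. An 8 cm difference is unremarkable, and you could overwrite a correct record.

Do the audit from about 45 m. With your lens, lengths from 40–50 m are roughly two to three times more precise than from 16 m, with similar mean accuracy. Correct for tilt if the laser is fixed to the airframe, smooth spurious readings, and check bias on a floating target of known length. Then query only those records that disagree with the mean of several separate hovers.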